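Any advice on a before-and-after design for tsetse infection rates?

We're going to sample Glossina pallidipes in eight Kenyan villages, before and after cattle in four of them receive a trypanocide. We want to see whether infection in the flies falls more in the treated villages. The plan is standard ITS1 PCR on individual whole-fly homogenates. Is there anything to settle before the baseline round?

A whole-fly PCR detects swallowed trypanosomes as well as established ones. Treating cattle changes what flies swallow, so an apparent fall in infection could partly reflect cleaner meals. Laboratory experience suggests that an infected feed registers for up to eight days in abdomens, versus around one in heads, so testing heads should shrink that contribution.

Remove each head with its proboscis using a new blade and dish, note visible blood and set the abdomen aside. Extract heads in both rounds, then compare the change in DNA-positive proportions between treated and untreated villages.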